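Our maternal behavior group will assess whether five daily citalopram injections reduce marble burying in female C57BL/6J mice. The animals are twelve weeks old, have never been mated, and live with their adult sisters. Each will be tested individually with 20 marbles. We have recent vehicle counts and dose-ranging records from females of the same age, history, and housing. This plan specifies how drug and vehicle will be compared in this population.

A reduction in burying becomes hard to detect when lactating dams are tested with their pups, because they bury only about one marble even without treatment. Such dams need to be separated from their litters, with baselines and doses established in lactating animals. Our females have never been mated, so they have neither milk nor pups. The standard design applies, and our existing records are suitable for planning.

1. We will choose a nonsedating dose from those records and take the standard deviation from the matching counts. Nonlactating mice often bury around half the marbles, which leaves ample room for a decrease.
2. For 80% power at a two-sided 5% level, we will use about 16 × (SD / expected difference)² mice per group, rounded up.
3. We will randomize mice to drug or vehicle within home cages and balance testing order. The final injection will come 30 minutes before testing.
4. Each mouse will acclimate for 30 minutes on 5 cm of sawdust and then spend 20 minutes with the marbles. A scorer blind to treatment will count those at least two-thirds covered.
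5. We will exclude animals only for failed dosing or illness, documented before unblinding. Counts of zero will stay in the analysis.
6. We will plot all counts and compare the vehicle group with our records as a routine quality check.
7. We will estimate the drug-minus-vehicle difference and its 95% confidence interval in a linear model with home cage as a block. If residuals are badly skewed, we will test the difference by permuting treatment labels within cages.
8. We will compare rotarod performance and activity between groups to assess sedation.

A lower count with intact motor performance will be reported as reduced burying in nulliparous females. An interval that excludes a meaningful decrease will count as evidence against such an effect at this dose.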